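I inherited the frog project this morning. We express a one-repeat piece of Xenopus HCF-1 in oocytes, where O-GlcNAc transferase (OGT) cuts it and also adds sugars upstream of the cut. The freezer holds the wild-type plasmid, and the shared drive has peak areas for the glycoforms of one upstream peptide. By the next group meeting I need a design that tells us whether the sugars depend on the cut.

The usual move would be swapping the cleavage-site glutamate for glutamine, but that can depress glycosylation by itself, probably because OGT docks tightly and stays there. I could mistake that for a need for cleavage.

So I'll keep the glutamate, turn the docking threonines into alanines, and confirm with a construct missing the repeat. If both stay uncut and keep wild-type glycoform proportions, cutting matters little.

Trapping in cells is unproven, so I'll compare binding with UDP-GlcNAc present. I also need the upstream region to bind OGT alone, or lost recruitment could confuse things.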